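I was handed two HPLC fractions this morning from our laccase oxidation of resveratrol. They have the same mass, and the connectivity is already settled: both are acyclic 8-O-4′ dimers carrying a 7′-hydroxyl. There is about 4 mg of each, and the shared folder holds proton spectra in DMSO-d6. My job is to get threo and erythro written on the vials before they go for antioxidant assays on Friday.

My first instinct is to measure J(7′,8′) and look for 7–9 Hz in threo and 3–4 Hz in erythro. But that is mainly a chloroform rule for neolignans. With this skeleton in DMSO, I should expect both isomers just above 6 Hz, with no usable gap at all. I could easily end up calling the erythro fraction threo. Rotation around the central bond probably averages the coupling, although that is unproven. ROESY cannot tell these isomers apart either, so I will spend the instrument time on carbon spectra.

First, I will run both fractions in DMSO-d6 at the same concentration and temperature, with the same referencing. I need to trust differences of a few tenths of a ppm.

Second, I will pin down C-7′ and C-8′ with HSQC and HMBC. Their order flips between alcohols and ethers, so I do not want to guess from position.

Third comes the comparison that decides the labels. Whichever fraction has both carbons downfield by roughly 0.5–1 ppm is provisionally threo. My guide values for C-7′ and C-8′ are about 76.1 and 84.0 ppm for threo, and about 75.6 and 83.1–83.7 ppm for erythro. I must stick to DMSO references, because acetone moves the erythro signals beyond the DMSO threo values.

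Fourth, I will recover both samples and dissolve them in acetone-d6, where I expect about 7.0 Hz for threo and 5.8 Hz for erythro. I will read the H-8′ doublet, since the hydroxyl can split H-7′ by another 4.5–5 Hz.

Last, I will see whether the larger acetone coupling goes with the downfield carbons. The acetone check has little precedent, and the reference assignments lack crystallographic support, so I want both criteria to agree. If they conflict, or I lose a fraction, the labels will say "tentative". Either way, I am claiming only relative configuration.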